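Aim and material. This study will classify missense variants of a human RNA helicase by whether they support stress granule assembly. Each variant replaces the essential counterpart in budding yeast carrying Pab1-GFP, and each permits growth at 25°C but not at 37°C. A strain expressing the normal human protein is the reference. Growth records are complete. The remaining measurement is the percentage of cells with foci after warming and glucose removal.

Choice of exposure. The heat treatment will be fixed before any variant is classified. A precautionary hour at 37°C can inhibit assembly on its own, which would make competent variants appear impaired and compress true differences from the reference. The default is therefore 10 minutes in medium already at 37°C, then 10 minutes in warm glucose-free medium.

Because support for this timing comes from one laboratory, the reference will first undergo holds of 0, 10, 20, 30 and 60 minutes. A hold is eligible only if the response stays close to that at 25°C. A weak response will prompt a briefer or cooler hold. Starvation will stay fixed, as granules can start dispersing by 30 minutes.

Outcome and model. The response is the percentage of foci-positive cells without glucose minus that with glucose. A blinded scorer will count at least 100 cells per condition in three biological replicates. Impairment will be tested as a variant-by-temperature interaction.

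Unaffected variants. These will be reassayed after an hour at 33°C and left unclassified unless inactivation is verified.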